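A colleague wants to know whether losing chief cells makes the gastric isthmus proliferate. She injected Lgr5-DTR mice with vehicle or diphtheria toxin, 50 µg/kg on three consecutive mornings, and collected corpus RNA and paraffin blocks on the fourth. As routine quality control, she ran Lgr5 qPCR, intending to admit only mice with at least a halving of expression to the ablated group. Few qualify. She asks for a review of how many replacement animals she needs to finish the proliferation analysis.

Data like these arise when cell loss and gene induction offset each other. Bulk signal is roughly the number of expressing cells times transcripts per cell. Killing chief cells raises stromal Rspo3, and Lgr5, a Wnt target, apparently rises in the surviving gland and isthmus. By her harvest, Lgr5 can sit at control levels with almost no chief cells left. Her filter may therefore be discarding well-ablated mice, and switching to in situ hybridization would only reveal the survivors' transcripts.

Before ordering replacements, she should drop the Lgr5 requirement and reassess every animal by staining for gastric intrinsic factor (GIF).

1. Section all the existing blocks. Her 24-hour harvest is suitable, since chief cell markers start returning by day three.
2. Perform immunofluorescence for GIF, with GSII lectin and Ki67.
3. Count GIF+ cells per vertically cut gland in matched corpus regions. List GIF+GSII+ cells separately, as they may be transitional or regenerating.
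4. Compute each mouse's depletion as 1 − (GIF+ cells per gland ÷ vehicle mean).
5. Admit mice with near-complete basal GIF+ cell loss, provided controls are intact. No cutoff is validated, so she should refine a starting value of 80–90% on pilot tissue before examining proliferation.
6. Confirm histologically that the cells are missing, and look for lower Gif and higher Rspo3 in her RNA.

Increased Ki67 in neighboring cells ordinarily supports ablation, but proliferation is her outcome, so it must not determine inclusion. An intact GIF+ compartment is the finding that would suggest failed dosing and justify a replacement.

Support for this behavior of Lgr5 is thin, and experience differs among labs. She can check it by plotting her existing Lgr5 values against the new counts. She may already have all the mice she needs.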